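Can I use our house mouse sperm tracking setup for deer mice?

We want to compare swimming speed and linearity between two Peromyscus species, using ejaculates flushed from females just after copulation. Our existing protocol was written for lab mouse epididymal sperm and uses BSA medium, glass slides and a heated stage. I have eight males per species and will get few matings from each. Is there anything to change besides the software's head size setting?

Check whether the cells stick to your slides before spending those matings. In lab mice, albumin keeps epididymal sperm swimming freely, yet around three in four fresh ejaculated sperm still attach to glass by the head. That doesn't establish what deer mouse sperm do, so test both species directly.

It matters because software can count a tethered, beating cell as motile. If a fraction f stays attached, mean straight-line velocity is about (1 − f) times the free value, and linearity falls too. The stickier species would look slower. Just deleting those tracks could leave an unrepresentative few. Waiting is no remedy in lab mice either, since many cells stay stuck and those that escape are hyperactivated.

1. Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and dry them to a thin film. This recipe comes from general practice, so treat it as unproven for your animals.
2. Build chambers with the films facing inward and spacers of about 100 µm. Rehydrate with 37°C medium and drain the excess.
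3. Divide a fresh ejaculate from each species between coated and plain chambers. This is the step that matters most. Spare epididymal sperm cannot tell you how an ejaculate will behave.
4. Watch the recordings and classify motile cells as free, intermittently attached or continuously attached. Look for a stationary head with a working tail.
5. Choose a surface giving roughly 10% attachment or less in both species without weakening the beat. If agarose fails, look for gaps in the film or try poly-HEMA.
6. Record every experimental sample at the same short delay after mating and collection.
7. Compute speed and linearity from attachment-free tracks, and give the attached fraction for every male. If that fraction differs between species, see whether restoring the excluded tracks changes your answer.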